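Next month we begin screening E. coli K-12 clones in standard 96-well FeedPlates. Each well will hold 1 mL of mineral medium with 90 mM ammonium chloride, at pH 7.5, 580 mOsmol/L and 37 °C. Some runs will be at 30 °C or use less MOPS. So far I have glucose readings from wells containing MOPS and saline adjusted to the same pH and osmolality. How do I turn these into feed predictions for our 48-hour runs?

You will need new readings in the medium itself, with the ammonium chloride included. Standard FeedPlates deliver only about half as much assayable glucose when ammonium is present, so your saline values would put the feed about twice too high. Trimming the nitrogen a little will not help, because the reduction is flat from roughly 20 to 105 mM. Ammonia may react with glucose in the matrix, and whether cells can use the products is unknown.

1. Make your full medium at 37 °C the reference. Leave it uninoculated and harvest three fresh wells at, say, 4, 8, 24, 32 and 48 hours. Track evaporation by weight and convert concentrations to masses.

2. Fit m = v_ref × t + m0, where v_ref is the reference rate and m0 is the starting burst. Leave out anything above about 13 mg, where the curve flattens. Expect around 0.1 mg/h and an intercept near 1 mg.

3. Repeat once at 30 °C and once with less MOPS, keeping everything else fixed. Cooling should slow delivery modestly, while lower osmolality should speed it up. Between pH 6.5 and 8 little changes, but add an acidic series if the weaker buffer might fail, since the rate more than doubles around pH 5.

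4. Predict combinations with m = v_ref × (v_30/v_ref) × (v_lowMOPS/v_ref) × t + m0, adding a ratio for any further factor.

5. Run low MOPS at 30 °C as an independent check. Agreement within about 10% matches the well-to-well tolerance.

6. Once cells are present, verify that residual glucose approaches zero and oxygen transfer settles at a low plateau after the batch phase.

Measure afresh if you move to complex medium or an acidic, ammonium-free recipe. Do the same if you change plates, because one high-release silicone hardly responds to ammonium, pH or osmolality and has a larger burst.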